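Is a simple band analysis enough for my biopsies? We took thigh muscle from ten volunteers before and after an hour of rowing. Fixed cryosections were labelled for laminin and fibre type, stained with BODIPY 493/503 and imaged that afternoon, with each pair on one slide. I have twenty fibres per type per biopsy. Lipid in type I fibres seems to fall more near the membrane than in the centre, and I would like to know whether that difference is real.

Most people would compare the stained area in an outer band with that in the centre, and that is the right approach here.

This pattern calls for restaining when it comes from Oil Red O. That dye has a high background that may hide droplets, and it may stain membrane lipids, so widespread depletion can look peripheral. You used BODIPY, which is what you would otherwise have been told to confirm with, and you imaged promptly. Go ahead with the images you have.

Draw a 2 µm band inside the laminin outline. Using uniform thresholds, calculate content as 100 × stained area / region area for the band and the centre, and record droplet density and size. Repeat with a 5 µm band. Then test the region-by-time interaction, allowing for fibres being grouped within volunteers. A significant fall in only one region does not establish that the regions differ.

If the interaction holds and the changes exceed your section-to-section variation, report greater peripheral depletion as measured with BODIPY.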